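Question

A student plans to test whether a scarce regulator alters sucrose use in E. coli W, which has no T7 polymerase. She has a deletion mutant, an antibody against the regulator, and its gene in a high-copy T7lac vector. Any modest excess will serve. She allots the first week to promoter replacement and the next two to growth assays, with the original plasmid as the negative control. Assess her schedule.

Model answer

Both the first week and the control depend on a construct being inactive merely because of how it is configured. Suppression is often incomplete, and a small remainder matters if the response is sensitive. For instance, software set to remove variation from speakers' vowels can leave much of it in their headphones, probably through processing errors. Their unchanged corrections may then be misread as independent of hearing.

Her original plasmid is the equivalent of that setting. Its many copies might supply enough regulator to restore growth, narrowing the gap between control and test and making the regulator seem irrelevant. The cloning might also be unnecessary.

In K-12 without T7 polymerase, a high-copy T7lac plasmid can give IPTG-adjustable expression above native levels, possibly through host polymerase. In strain W this is only a suspicion, so the schedule should begin with a test. She should transform the existing plasmid, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot beside wild type. If a dose gives a suitable level, assays can start at that dose, against empty vector. She needs the cloning week if protein is undetectable or unresponsive.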